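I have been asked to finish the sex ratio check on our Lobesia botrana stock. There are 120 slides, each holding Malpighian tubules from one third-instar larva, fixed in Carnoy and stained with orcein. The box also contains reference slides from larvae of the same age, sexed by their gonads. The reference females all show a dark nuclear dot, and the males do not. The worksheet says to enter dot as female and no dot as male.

Before I start, is there any reason a female here would lack the dot? It is the body formed by her W chromosome copies, and in this species its appearance changes with age. The trouble comes in fifth instars, whose highly polyploid nuclei may show a tiny body or none, so that females get entered as males. In adults it breaks into fragments. With old larvae I would need gonads to interpret a negative.

These are third instars, though. Their nuclei are of lower ploidy, and this is the stage at which the body is clear. The reference slides agree, so absence means what the worksheet says it means.

I will score them as written. I will look through many nuclei on each slide, enter female where the body appears consistently, and enter male where well-stained nuclei lack it. Then I will divide the number of females by the number of larvae and report that fraction with an ordinary binomial confidence interval. No further rearing or correction is needed.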